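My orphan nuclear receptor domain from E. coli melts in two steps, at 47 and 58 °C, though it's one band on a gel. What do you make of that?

My best bet is a mixture of empty protein (47 °C) and protein stabilised by a copurified E. coli lipid (58 °C), which SDS-PAGE wouldn't distinguish.

1. To test for bound lipid, treat some with Lipidex 1000 and remelt. Growth of the lower transition at the upper one's expense supports this. Tight binders may need refolding, and LC-MS of an organic extract can identify them.
2. Oligomers or aggregates are next likeliest. Run gel filtration with fresh 1 mM TCEP, melt the fractions separately, and keep the homogeneous peak.
3. Two parts may unfold separately, especially if a fusion partner is attached, so cleave and remove it. Intrinsic two-step unfolding should persist across treatments and preps.

Save some untreated protein, since whatever is bound could be your first ligand clue.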